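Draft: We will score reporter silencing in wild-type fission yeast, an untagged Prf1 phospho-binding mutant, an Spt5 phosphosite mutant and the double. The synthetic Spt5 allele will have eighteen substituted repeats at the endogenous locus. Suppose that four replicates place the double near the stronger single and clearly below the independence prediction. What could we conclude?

Comments: A rebuilt repeat array can carry an unacknowledged mutation, its length, which shows only in combination. Shortened Spt5 can give strong synergy with Prf1 in place of epistasis, although the simpler controls look reassuring. That is why pathway assignments need native repeat number.

Eighteen is the native number, so your design already meets the requirement and the ordinary reading holds.

1. Run the four strains as drafted.
2. Report the frequencies with their uncertainty across replicates.
3. If the result is as supposed, conclude that it supports a shared pathway, and cite any binding evidence alongside it.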